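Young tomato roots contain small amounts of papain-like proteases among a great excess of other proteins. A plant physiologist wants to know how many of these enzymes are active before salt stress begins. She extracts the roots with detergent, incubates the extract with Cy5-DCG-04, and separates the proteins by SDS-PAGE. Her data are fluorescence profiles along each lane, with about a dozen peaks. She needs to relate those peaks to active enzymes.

The usual approach is to add probe straight from DMSO and read each peak as a protease. Its flaw is that fluorescence records any attachment of probe, and the standard ethyl ester can attach to many other proteins.

At any gel position, write the signal as F = S + B, where S is active-site labelling and B is background. Roughly, S is the amount of active protease multiplied by its labelled fraction, and B is the amount of other protein multiplied by its labelled fraction. When other proteins vastly outnumber proteases, even slight side labelling lets B dominate.

An inhibitor removes S, so subtracting the inhibited lane estimates it. However, a small difference between two large signals is unreliable. More probe or time cannot raise S beyond saturation, while B can keep growing. We therefore need a more selective reagent.

The free acid is the natural choice, because its carboxylate probably positions it in the active site, as in E-64. Cells make it using esterases, but extracts may not, so it should be made beforehand.

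1. Hydrolyse the probe for one hour in 10 mM NaOH and 10% DMSO, using 1 µl of 1 mM DMSO stock, 8 µl of water and 1 µl of 100 mM NaOH. Work in darkness at room temperature, and use it promptly to limit base damage.
2. Buffer the extract with 50 mM sodium acetate, pH 5.5, plus 2 mM DTT. Give a control 10 µM E-64 for 30 minutes.
3. Dilute the probe 100-fold into each sample, reaching 1 µM. NaOH falls to 10 mM / 100 = 0.1 mM, which is readily buffered.
4. Incubate for an hour in the dark at room temperature, heat in reducing SDS buffer, run and scan.

The mechanism is untested, and tomato enzymes may differ in their preferences. Include equally loaded ester lanes, with and without E-64, to verify that B falls while S survives. Count only competed peaks. If they are weak, choose the labelling time that maximises S/B. If they are lost, use mass spectrometry to check that the probe became 28 Da lighter.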